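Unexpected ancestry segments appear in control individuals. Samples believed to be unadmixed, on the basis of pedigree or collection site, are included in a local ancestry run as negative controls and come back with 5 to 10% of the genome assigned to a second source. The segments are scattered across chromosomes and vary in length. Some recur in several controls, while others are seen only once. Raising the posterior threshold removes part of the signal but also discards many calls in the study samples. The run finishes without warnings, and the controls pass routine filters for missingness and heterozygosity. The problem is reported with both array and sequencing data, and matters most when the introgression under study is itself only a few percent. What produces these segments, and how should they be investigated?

The likeliest cause is a reference panel that represents the controls' own population poorly, so that some of their haplotypes match the second source better. Small or unbalanced panels make this worse. Next come shared ancestral variation and difficult regions, followed by real admixture, which neither pedigree nor collection site excludes.

The quickest discriminator is a test independent of the caller, such as a D statistic comparing the controls with a trusted unadmixed population for excess sharing with the second source. A clear excess supports real ancestry. Check the references with PCA and ADMIXTURE too, removing admixed individuals.

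Then plot segments by genetic length and recurrence. Short, recurrent ones suggest shared haplotypes or local artefacts, so check for inversions, repeats and low marker density, and mask offending regions. Short, private ones suggest noise, often from assuming too old an admixture date. Long ones carrying many diagnostic alleles are probably real.

Rerun with larger, balanced panels, adding some verified controls to the references and testing the remainder. A sharp fall points to panel mismatch. Finally, simulate genomes with zero and a few percent introgression, and choose length and posterior filters together, since posteriors alone cannot remove confident errors. If background still rivals the expected signal, report genome-wide estimates from f4 ratios and trust only long, independently supported tracts.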